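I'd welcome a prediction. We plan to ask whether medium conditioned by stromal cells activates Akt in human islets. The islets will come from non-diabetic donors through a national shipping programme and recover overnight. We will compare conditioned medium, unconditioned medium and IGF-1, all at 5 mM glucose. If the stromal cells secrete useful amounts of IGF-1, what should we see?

You are using cells as detectors just after they have been extracted and transported. Cells adjust quickly to such treatment, sometimes shutting down the process of interest. Ribosome researchers encounter this when heavy doses of a stalling drug weaken the protein associations they hoped to preserve, probably by triggering a stress response. For you, the provocation would be the islets' preparation and the casualty their Akt response. All three lanes could look alike, and you might dismiss an active medium.

Even without diabetes, isolated and shipped human islets can respond poorly to insulin and IGF-1. Ongoing mTOR/S6K1 feedback is part of the reason, and handling may be what starts it. The evidence across labs is mixed, so find out whether yours are affected. Run all three treatments for 90 minutes with and without MSDC-0160, which damps mTOR, piloting 10, 20 and 50 µM against 100 ng/mL IGF-1. Trust a negative result from your medium only under conditions where IGF-1 clearly raises both Thr308 and Ser473.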